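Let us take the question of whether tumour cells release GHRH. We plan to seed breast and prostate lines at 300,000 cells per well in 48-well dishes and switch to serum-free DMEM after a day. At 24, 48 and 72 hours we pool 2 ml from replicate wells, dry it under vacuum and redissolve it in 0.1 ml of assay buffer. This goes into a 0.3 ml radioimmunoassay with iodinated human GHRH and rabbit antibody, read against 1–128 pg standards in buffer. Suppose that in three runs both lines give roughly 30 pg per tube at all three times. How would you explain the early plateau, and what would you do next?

We might picture secretion balanced by degradation, or feedback stopping release, but identical values from two lines at three times suggest something common to every tube. Drying 2 ml of DMEM retains all its salts, so in a 0.3 ml assay we have nearly sevenfold concentrated medium. That is roughly 1 M salt, probably alkaline from the bicarbonate, while our standards contain only buffer. Such conditions can readily weaken antibody binding, and a competitive assay reads any loss of bound tracer as hormone. Because we always dry the same volume, we would get the same false reading each time.

We should next incubate medium without cells, process it identically, and assay it with and without added GHRH. A blank near 30 pg would account for the whole signal. We should then desalt samples on C18 cartridges, check recovery, prepare standards in similarly extracted medium, and test whether sample dilutions parallel the standard curve.

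The plateau is most likely interference from concentrated medium, and we cannot yet say that either line releases GHRH.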